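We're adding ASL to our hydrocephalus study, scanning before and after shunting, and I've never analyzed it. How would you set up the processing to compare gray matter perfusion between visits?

I would use FSL's oxford_asl (BASIL), process each visit in its own space against a T1 from that visit, and compare regional gray matter values. Shunting changes ventricular and sulcal size, so reusing the baseline tissue maps can create an apparent perfusion change. ExploreASL is a good alternative if you prefer MATLAB and want automated quality reports.

If the protocol is still open, use background-suppressed 3D pCASL with 1.8 s labeling and about five delays from 0.5 to 3 s, because faster arrival after surgery can mimic higher flow. If you only get one delay, use 2 s for adults. Acquire an M0 and a reversed phase-encoding image, and keep the scanner, postoperative interval and caffeine instructions consistent.

Run motion and distortion correction, register rigidly to the T1, and fit flow and arrival time. Calibrate voxelwise with the M0, since the alternative CSF reference depends on a ventricular mask. Inspect every segmentation, as large ventricles defeat many tools and periventricular edema is often labeled gray matter. SynthSeg tends to cope better, and a FLAIR helps identify the edema. Produce results with and without partial volume correction, and be cautious about changes seen in only one.

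The standard correction models only gray and white matter, so labeled water in nearby CSF inflates gray matter values, and that bias could shift as the CSF spaces change. Add CSF using a short script that regresses each delay's difference image on all three tissue fractions in 5 × 5 voxel neighborhoods, then fit flow to the gray matter coefficient. The benefit in hydrocephalus is uncertain, so check whether your paired changes hold with and without the CSF term.

The valve is the main practical trap. Programmable valves can wipe out or distort signal over several centimeters. Draw a generous mask on the postoperative M0, transfer it to baseline by nonlinear registration, and exclude the same tissue at both visits. If the artifact is extensive, use the opposite hemisphere. Confirm the valve's MRI conditions, and arrange a setting check after scanning where required.

Choose a few regions in advance, such as total cortex, frontal cortex and thalamus, and analyze the paired changes, using a mixed model if visits are missing. Cortical values around 30 to 60 mL/100 g/min are plausible in older adults. Take one patient through both visits early, and rescan a few before surgery if you can, to learn how much values vary without treatment.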